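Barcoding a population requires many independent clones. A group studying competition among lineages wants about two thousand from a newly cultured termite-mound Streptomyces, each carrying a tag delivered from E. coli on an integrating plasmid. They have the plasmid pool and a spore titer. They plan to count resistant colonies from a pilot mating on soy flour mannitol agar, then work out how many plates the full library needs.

Plates needed equal 2,000/(N × f), where N is viable recipients per plate and f is exconjugants per recipient. Because f depends on the agar and can vanish despite good growth, scaling up one medium may achieve nothing. Therefore measure f on both casein starch and soy flour mannitol, each with 10 mM MgCl₂. Their ranking is not established for new isolates. Cross both with ET12567/pUZ8002 and methylating S17-1, which may cut the plates required tenfold. Count through at least day ten, including shiny, nonsporulating colonies verified by restreaking and PCR. Scale up whichever combination maximizes N × f.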